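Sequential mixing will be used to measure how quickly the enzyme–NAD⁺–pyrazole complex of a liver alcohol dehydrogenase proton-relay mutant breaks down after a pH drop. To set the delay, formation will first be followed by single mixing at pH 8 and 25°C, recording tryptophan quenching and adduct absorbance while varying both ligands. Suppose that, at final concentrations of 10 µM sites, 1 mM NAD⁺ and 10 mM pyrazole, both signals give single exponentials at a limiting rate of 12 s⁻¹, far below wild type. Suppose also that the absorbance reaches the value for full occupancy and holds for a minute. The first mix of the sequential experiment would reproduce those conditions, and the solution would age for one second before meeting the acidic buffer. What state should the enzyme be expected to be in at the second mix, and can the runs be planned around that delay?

At 12 s⁻¹, formation has a half-time of about 58 ms, so one second allows roughly seventeen half-times. The fraction still unreacted would be about six parts in a million on that exponential, far below anything the instrument could detect. Being much slower than wild type does not matter in itself. Even if the rate on the day were only half the measured value, the reaction would be more than 99.7% complete.

The arithmetic is useful only if that rate belongs to the finished complex. A damaged proton relay could let the ligands bind quickly while delaying the proton loss that accompanies bond formation between pyrazole and the nicotinamide ring. Tryptophan quenching alone might then report binding and hide a slower chemical step. Here, however, the adduct's own absorbance rises at the same rate and reaches the value for full occupancy. That leaves little room for either a lingering intermediate or a sizeable population of sluggish sites. The minute-long plateau also shows that the adduct will not decay during the wait. A later rearrangement invisible to both signals is conceivable, but nothing in these results gives me a reason to design around one.

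I also have to be able to carry the rate from one mixing arrangement to the other. The stated concentrations are final ones, and the first mix reproduces them at the same pH and temperature, so there is no overlooked dilution during ageing. Filling 10 µM sites consumes only 1% of the NAD⁺ and 0.1% of the pyrazole. The second mix will dilute everything, but that belongs to the breakdown conditions and cannot affect what arrives. A timing error of a few milliseconds is negligible this far along the plateau.

With good confidence, I expect essentially all the enzyme to meet the acid as the fully formed enzyme–NAD⁺–pyrazole adduct. The runs can be planned around the one-second delay as it stands.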